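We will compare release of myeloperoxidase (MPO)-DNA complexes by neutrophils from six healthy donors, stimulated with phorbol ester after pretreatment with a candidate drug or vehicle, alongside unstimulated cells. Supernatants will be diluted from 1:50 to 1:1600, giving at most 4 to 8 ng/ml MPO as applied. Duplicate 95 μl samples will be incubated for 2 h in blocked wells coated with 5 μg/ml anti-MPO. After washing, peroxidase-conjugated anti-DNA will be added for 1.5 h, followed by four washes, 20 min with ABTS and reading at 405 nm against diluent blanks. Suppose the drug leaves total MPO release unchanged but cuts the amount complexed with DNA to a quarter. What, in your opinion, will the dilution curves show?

The obvious expectation is that the drug curve will lie below the vehicle curve, displaced by about two doubling dilutions. The plate captures MPO whether or not it carries DNA, but the detection antibody reports only the DNA-bearing fraction. Drug samples at 1:50 should therefore read like vehicle samples at 1:200, with unstimulated samples near the bottom.

What could undo this is that MPO is itself a peroxidase and can oxidise ABTS. Since total MPO is unchanged, it would add equal colour to drug and vehicle wells, escape subtraction by the diluent blank and shrink the apparent effect. However, 95 μl at 4 to 8 ng/ml supplies only about 0.4 to 0.8 ng per well, or roughly 3 to 5 femtomoles, even with complete capture. Allowing a rough turnover of ten to a few tens per second for 20 minutes, that gives around 0.01 absorbance units, or a few hundredths at most. MPO also tends to lose activity at the peroxide concentrations in substrate solutions, and horseradish peroxidase turns over ABTS much faster. That contribution is small beside a working ELISA signal of several tenths or more, and it halves with each dilution.

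The same small load means that the antibody coat should be in ample excess, so free MPO will not appreciably crowd out the complexes.

The straightforward expectation holds. Within each donor, the drug should give about a quarter of the vehicle's blank-corrected signal wherever the response is linear, and the curves should be roughly parallel on a log dilution axis until both approach the blank. The horizontal shift, compared across the six donor pairs, should show an approximately fourfold reduction in MPO-DNA complexes.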